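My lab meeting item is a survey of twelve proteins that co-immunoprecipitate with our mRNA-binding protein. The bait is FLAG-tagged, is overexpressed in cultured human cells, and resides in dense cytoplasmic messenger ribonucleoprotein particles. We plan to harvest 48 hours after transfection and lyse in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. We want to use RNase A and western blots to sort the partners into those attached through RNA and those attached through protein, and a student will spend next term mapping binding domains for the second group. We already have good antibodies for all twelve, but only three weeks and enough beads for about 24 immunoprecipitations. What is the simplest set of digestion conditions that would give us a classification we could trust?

The usual design splits one lysate into RNase A and mock treatments and calls the surviving partners protein-bound. That assumes every RNA bridge gets cut, which is reasonable for exposed, mixed-sequence RNA but less secure in these particles.

RNase A cuts after pyrimidines, so poly(A) tails largely survive. If the bait sits on or beside a tail, poly(A)-binding protein and its associates could remain attached through RNA. Dense packing may also shield short bridges. Either failure would send the student after a binding domain that does not exist. Adding RNase T1, which cuts after guanosine, would still spare the tails, whereas RNase I cuts after any base, needs no divalent metal and tolerates this salt.

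The other concerns weigh less. The buffer is mild and identical across treatments, so it cannot explain selective loss. Overexpression could encourage unnatural contacts, but that bears on physiological relevance more than on the type of attachment. Digestion could alter bait solubility, which normalising each partner to recovered FLAG accommodates. Beads are sufficient because each eluate can supply several blots, cut by molecular weight.

The plan is therefore three conditions: mock, RNase A at about 100 µg/ml, and the same RNase A plus RNase I at about 1 U/µl. Digest on washed beads for 30 minutes at 25 °C, then wash and elute. Three conditions across three independent transfections use 3 × 3 = 9 immunoprecipitations. The one essential precaution is to extract RNA from part of each bead sample and check digestion by end-labelling and a denaturing gel, since RT-qPCR can miss short fragments and tails.

Partners lost in either digest count as RNA-dependent, partial losses remain unresolved, and only those consistently retained in the double digest, with residual RNA reduced to short footprints, go forward. Several will probably disappear with RNase A, and a few more may need RNase I. Confidence in that sorting is fairly high, although resistance cannot exclude a fully buried RNA or an intermediary protein.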